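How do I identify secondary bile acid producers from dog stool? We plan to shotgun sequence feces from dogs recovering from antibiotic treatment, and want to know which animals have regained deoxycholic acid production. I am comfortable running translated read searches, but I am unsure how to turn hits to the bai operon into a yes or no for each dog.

Most people would search for baiCD, or ask that most of the operon be detected. Both rules fail in children with short bowel syndrome, where even stools nearly devoid of secondary bile acids yield baiA, baiB, baiCD, baiF and baiH. For your dogs, that is a risk to check, as follows.

1. Collect Bai proteins from Clostridium scindens, Dorea sp. AM58-8, Eubacterium sp. c-25 and the uncultured Oscillospiraceae CAG:103 and UBA11811. A narrow collection misses divergent carriers.
2. Search that collection at 80% identity. Resist relaxing the threshold to gain hits, since this can pick up baiE-like genes outside complete operons.
3. Measure fecal bile acids in some dogs, including non-producers. Samples taken just after treatment are a sensible place to look for those.
4. Tabulate each gene against the measurements.

If the five genes appear whatever the chemistry says, try letting baiE decide. Finding baiG or baiI strengthens a positive, although their absence does not overturn it. Adopt the rule that separates your measured producers from non-producers, and apply it to the other dogs.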